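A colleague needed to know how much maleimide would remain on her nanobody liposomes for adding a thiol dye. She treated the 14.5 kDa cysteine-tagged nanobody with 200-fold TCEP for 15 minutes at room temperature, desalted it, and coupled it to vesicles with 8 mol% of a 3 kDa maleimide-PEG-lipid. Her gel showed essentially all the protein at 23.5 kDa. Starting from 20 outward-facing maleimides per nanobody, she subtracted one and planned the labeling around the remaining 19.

Subtracting one maleimide per protein is customary, but it assumes that the buried disulfide survived TCEP. Her gel suggests otherwise: (23.5 − 14.5) / 3 indicates three attachments, leaving at most about 17 maleimides. More importantly, the nanobody is probably anchored through its core. She should shorten reduction to 5 minutes, or do the 15 minutes on ice, desalt promptly, and use 4 mol% each of maleimide- and methoxy-PEG-lipid. Once an undialyzed sample runs mainly near 17.5 kDa, she can recalculate for that formulation. An exact count would require mass spectrometry.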